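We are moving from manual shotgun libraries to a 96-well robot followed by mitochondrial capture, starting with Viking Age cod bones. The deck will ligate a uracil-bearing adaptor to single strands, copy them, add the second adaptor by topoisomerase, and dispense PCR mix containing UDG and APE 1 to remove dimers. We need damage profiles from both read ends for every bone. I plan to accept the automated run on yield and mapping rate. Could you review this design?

Take both enzymes off the deck and replace the adaptor's uracil with a dSpacer, an abasic analogue that suppresses dimers without digestion. UDG also attacks the bones' uracils, and the copies are still incomplete at that stage. This can erase 3′ C-to-T while 5′ damage, yield and mapping look normal, so your acceptance checks would miss it.

The evidence is limited, so sequence a few libraries before capture and require C-to-T rises at both ends. Include blanks and an input dilution series, because dSpacer controls dimers less well when DNA is very scarce.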